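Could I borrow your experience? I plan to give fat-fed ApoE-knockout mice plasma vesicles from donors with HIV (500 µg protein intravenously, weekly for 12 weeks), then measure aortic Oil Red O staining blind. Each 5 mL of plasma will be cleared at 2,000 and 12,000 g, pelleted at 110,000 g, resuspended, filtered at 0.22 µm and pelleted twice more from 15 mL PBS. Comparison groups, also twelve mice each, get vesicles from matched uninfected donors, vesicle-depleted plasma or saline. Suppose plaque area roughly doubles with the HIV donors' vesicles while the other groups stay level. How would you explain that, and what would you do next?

Oil Red O reports neutral lipid in the aortic wall, whatever put it there, so I first ask what could double it if the vesicles were inert.

Lipoproteins come to mind, since some survive pelleting. However, three spins remove most, and the weekly remnant is small beside a fat-fed ApoE-knockout mouse's own circulating load. The uninfected preparation carries similar contamination, and depleted plasma, provided it comes from the HIV donors, retains their lipoproteins and any drugs. With both groups level, I find that explanation unlikely.

HIV virions would also pass the filter and pellet. Yet even 100,000 RNA copies per mL means roughly tens of picograms of virion protein per 5 mL, and HIV cannot replicate in these mice. That would demand extraordinary potency, especially with virally suppressed donors.

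I would conclude that the HIV donors' sedimentable fraction promotes atherosclerosis, most likely through vesicle cargo acting on endothelium or macrophages. Next I would check donor viral loads and treatment, then test whether activity follows vesicle markers through size exclusion and an iodixanol gradient, tracking ApoB and viral RNA. Mouse cholesterol, lesion macrophages and VCAM-1 would then help distinguish altered lipid handling from vascular inflammation.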